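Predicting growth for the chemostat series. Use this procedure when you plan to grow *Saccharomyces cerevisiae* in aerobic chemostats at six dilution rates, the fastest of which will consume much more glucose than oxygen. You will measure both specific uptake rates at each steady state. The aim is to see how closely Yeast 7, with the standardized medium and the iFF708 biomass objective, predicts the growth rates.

The usual approach constrains both uptakes and maximizes growth, but Yeast 7 then overpredicts at high glucose-to-oxygen ratios because of a high-flux loop through mitochondrial aspartate transport.

1. Keep both measured constraints, since glucose alone makes predicted growth linear in uptake, unlike real growth.
2. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` to interrupt the loop. Leave the aspartate-glutamate exchanger intact.
3. Do this before considering ATP maintenance changes, which do not remove the route.
4. Maximize growth with the block at all six dilution rates, because this setup correlates well with measured growth.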